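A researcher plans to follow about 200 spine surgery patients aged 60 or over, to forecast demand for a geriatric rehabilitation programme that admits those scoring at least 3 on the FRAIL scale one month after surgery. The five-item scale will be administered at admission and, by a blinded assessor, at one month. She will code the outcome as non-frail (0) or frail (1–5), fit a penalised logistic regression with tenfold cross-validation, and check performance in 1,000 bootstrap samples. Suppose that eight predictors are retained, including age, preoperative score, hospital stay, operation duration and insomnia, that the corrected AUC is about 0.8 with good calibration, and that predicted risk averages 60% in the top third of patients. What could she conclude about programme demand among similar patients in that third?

Imagine that you reserve places for 60% of the top third and most stay empty, even though the blinding, calibration and bootstrap all looked fine. Each of those checks takes the outcome as coded, so none can tell whether it is the outcome the programme uses. Your model predicts a FRAIL score of at least 1, whereas admission requires at least 3. Someone who reports only fatigue counts as an event but would not get a place.

Could merging pre-frail and frail patients have manufactured the association itself? That is unlikely. Separating 0 from 1–5 is a legitimate prediction task, and age, baseline score and hospital stay plausibly track severity across the scale. The ranking may well carry over to the higher threshold, although the AUC need not. The absolute probability is what fails to transfer.

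For 60% to approximate demand, nearly everyone scoring above zero would have to score at least 3. That is implausible a month after spine surgery, when fatigue or difficulty with stairs or walking can easily give one or two points. Pre-frail patients will probably outnumber frail ones, even if the balance shifts somewhat in the top third. For illustration only, if a quarter to a half of the positives reached 3, eligibility would be 15–30%, or about 10–20 of 67 patients instead of 40.

You could conclude that about 60% of similar patients in that third will be pre-frail or frail. That is only a ceiling on programme eligibility, which is likely to be much lower and cannot be calculated from this model. Keep the full one-month scores and estimate the proportion scoring at least 3 directly, with a confidence interval, both in that third and overall. For individual predictions, use an ordinal model or a much smaller model at the admission threshold, since events will be fewer. Then allow for uptake when converting eligibility into places.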